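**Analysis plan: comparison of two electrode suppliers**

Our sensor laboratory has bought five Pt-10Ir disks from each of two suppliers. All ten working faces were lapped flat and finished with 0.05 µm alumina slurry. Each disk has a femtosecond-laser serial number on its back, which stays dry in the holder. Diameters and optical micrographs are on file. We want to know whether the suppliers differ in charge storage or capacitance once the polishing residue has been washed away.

Residue is normally removed by sonication, whose weakness is that it can chip fragile surface structures. Pillars made by laser texturing near 10 J/cm² can shed fragments of up to 5–10 µm and lose performance without looking damaged, which makes CO₂ snow the better cleaner for them. Our working faces are lapped flat, and the only laser marks never touch the electrolyte. We will therefore sonicate as usual.

**Preparation.** Every disk will receive one minute of sonication in ethanol and one in deionized water, followed by a rinse.

**Measurement.** Alternating between suppliers, we will record voltammograms in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl, until they settle. An impedance spectrum will follow.

**Outcomes.** Charge storage capacity will be ∫|I|dt for the final cycle divided by geometric area. Capacitance per area will come from a Randles fit.

**Comparison.** Treating each disk as one replicate, we will report the difference between supplier means with a 95% confidence interval. No allowance for cleaning damage is needed.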